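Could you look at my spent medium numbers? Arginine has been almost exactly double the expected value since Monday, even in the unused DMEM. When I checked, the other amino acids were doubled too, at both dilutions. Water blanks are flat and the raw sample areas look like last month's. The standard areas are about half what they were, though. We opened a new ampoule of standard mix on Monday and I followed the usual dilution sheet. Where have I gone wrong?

Your working standard is almost certainly half as concentrated as the software thinks, which doubles every result. Unchanged sample areas show that the detector and sample dilutions are fine, and the unused DMEM rules out the cultures. You may have followed the sheet perfectly, because my first suspect is the new ampoule.

These are the possibilities, in the order I'd check them:

- The new mix has a different concentration. Compare its label and certificate with the old one, including the product number and units. If it is half strength, update the sheet or enter the true calibration values.
- A twofold slip went into Monday's preparation, such as a wrong pipette setting or flask size. This is especially likely if every standard since has come from one intermediate stock. Remake it from the original mix, weighing the transfers as a check.
- The standards are being injected at half the previous volume. Compare the standard rows in this week's sequence with last month's, and restore the volume if it changed.

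If the labels and injection volumes match, run a freshly diluted standard beside Monday's, along with unused DMEM and any old standard you have kept frozen. If the fresh one gives twice Monday's area, it was the preparation. If both are low, try another ampoule, ideally from another lot, and contact the supplier if that restores the response. Any amino acids you add separately, often glutamine or tryptophan, give another clue: normal areas for those point to the mix or its first dilution.

The unused DMEM makes a handy independent check. The standard formulation contains 84 mg/L arginine hydrochloride, or about 0.40 mM, before you allow for serum and supplements.

You probably won't need to rerun the samples. Once you've confirmed the cause, reprocess everything since Monday with the correct standard values rather than simply halving the results. Repeat only those whose peaks exceed the top standard, since your calibrated range was halved too.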